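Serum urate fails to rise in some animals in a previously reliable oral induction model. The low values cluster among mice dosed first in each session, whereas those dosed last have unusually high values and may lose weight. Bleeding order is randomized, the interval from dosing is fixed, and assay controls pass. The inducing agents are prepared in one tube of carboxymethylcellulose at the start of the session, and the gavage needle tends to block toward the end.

The suspension is almost certainly settling during the session. The first mice get thin liquid from the top, while the last get concentrated sediment that blocks the needle and overdoses them. Their weight loss may reflect kidney injury, particularly if the mix contains adenine. Clumps from poor dispersion and a vehicle that is too thin would both make this worse.

To confirm it without animals, run a mock session with your usual tube and timing. Dispense doses through the needle into preweighed tubes at the start, middle and end, then dry and weigh them, subtracting a vehicle blank. Steadily rising solids indicate settling, while erratic weights point to clumps.

For the next run, I'd make these changes:

1. Hydrate the carboxymethylcellulose fully, usually at 0.5% overnight. Since the model used to work, check whether its viscosity grade, the powder lot or the person preparing it has changed.

2. Grind the powders finely, work them into a smooth paste with a little vehicle, and dilute gradually. Prepare it fresh with about 30% extra so nobody gets the dregs.

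3. Keep it on a magnetic stirrer throughout dosing, in a flat-bottomed vial, since solids pack into a conical tip. Stir fast enough to keep the bottom clear without foaming.

4. Draw each dose from mid-depth and give it immediately, because it also settles in the syringe. Replace a blocked needle rather than forcing it.

5. Rotate dosing order across groups so any remaining drift cannot look like a treatment effect.

Repeat the mock session, aiming for doses within about 10% of target. If they still drift, try 1% carboxymethylcellulose, a lower concentration given at up to 10 mL/kg, or individual aliquots dispensed while stirring and vortexed just before use.

Have the vet look at the mice that lost weight, including for gavage injury, and check their creatinine and urea. Treat the affected sessions as unreliable rather than dropping only the low responders, since the late mice also received the wrong dose.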